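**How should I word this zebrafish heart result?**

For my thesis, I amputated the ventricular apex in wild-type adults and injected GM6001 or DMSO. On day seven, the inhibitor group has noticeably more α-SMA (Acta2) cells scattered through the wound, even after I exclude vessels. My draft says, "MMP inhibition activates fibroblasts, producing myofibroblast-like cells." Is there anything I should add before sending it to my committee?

**Best answer:** Identify the fibroblasts independently before claiming that. Co-stain col1a2 reporter hearts, distinguish endocardium with fli1a, and calculate the fraction of interstitial Acta2+ cells carrying the reporter. Expect almost none, though the evidence is limited to one reporter, so confirm with another marker. Resection activates zebrafish fibroblasts without detectably increasing acta2, so assess their numbers and their postnb and fn1a/b expression instead. Meanwhile, delete "myofibroblast-like" and write "more interstitial Acta2+ cells of undetermined identity". Add that such cells lack a fibroblast reporter in this model, so their increase doesn't establish activation.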